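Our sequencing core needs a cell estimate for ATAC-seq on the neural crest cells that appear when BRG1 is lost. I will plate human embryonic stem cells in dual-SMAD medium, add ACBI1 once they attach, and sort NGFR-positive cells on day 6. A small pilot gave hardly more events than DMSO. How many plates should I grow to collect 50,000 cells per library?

Fix the schedule before scaling up, or you may sequence mostly background cells. ACBI1 acts quickly, yet adding it after induction begins can yield essentially no extra crest. Apply 0.5 µM for 24 hours beforehand, confirm that BRG1 is gone while OCT4 and NANOG remain, and continue daily. In a new pilot with DMSO controls, compare later starts and, separately, washouts on days 0–3 after pretreatment, since pretreatment alone is insufficient. Using the shortest schedule that matches continuous dosing, divide 50,000 by the viable crest cells recovered per plate, and round up.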